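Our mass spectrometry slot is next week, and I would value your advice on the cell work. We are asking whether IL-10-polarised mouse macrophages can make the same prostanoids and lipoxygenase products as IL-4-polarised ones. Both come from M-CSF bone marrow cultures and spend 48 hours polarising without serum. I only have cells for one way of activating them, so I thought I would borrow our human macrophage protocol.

If that protocol uses A23187 at 2.5 µM for 15 minutes, it may understate what your mouse cells can make. Use ready-made, sterile-filtered *Staphylococcus aureus*-conditioned medium for fuller COX and 5-, 12- and 15-LOX output.

1. Move the cells into PBS containing 1 mM calcium chloride.
2. Add conditioned medium to 1% v/v, giving controls uninoculated broth.
3. Collect supernatants after 3 hours at 37 °C.

This advantage has not held in every laboratory, so check survival and protein-normalised induction over controls before comparing your phenotypes.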